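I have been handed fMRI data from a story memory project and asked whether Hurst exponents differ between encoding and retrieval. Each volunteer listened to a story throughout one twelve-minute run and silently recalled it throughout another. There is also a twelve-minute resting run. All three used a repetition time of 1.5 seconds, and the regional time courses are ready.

My first question is whether I have to assemble either condition from fragments. When phases last only seconds, they must be joined across trials. That tends to raise the exponent above the intact task value and towards segmented rest, and I would then need a rest reference cut to match.

Here each condition fills its own run, giving me 480 consecutive points. Nothing needs joining, so that shift cannot arise, and chopping up rest would only introduce a mismatch.

I will use ordinary detrended fluctuation analysis on all three intact runs. For each region I will subtract the mean, form the cumulative sum, remove a quadratic from windows of size s, and calculate the root-mean-square residual F(s). The slope of log F against log s gives H, using one range that looks straight in all conditions.

Then I will make paired regional comparisons of listening, recall and rest, correcting for multiple tests. As a routine check, randomly permuting the time points should bring H to about 0.5.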